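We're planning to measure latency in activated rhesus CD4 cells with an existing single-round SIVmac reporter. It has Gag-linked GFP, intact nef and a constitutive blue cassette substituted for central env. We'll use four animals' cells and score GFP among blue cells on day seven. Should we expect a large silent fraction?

Poor entry is the usual fear, but cells that escape transduction never reach your blue gate.

I'd look instead at the substitution, because sequence sacrificed for one purpose often supports another. Clipping a protein's tail to weaken its binding to the adaptor 14-3-3 also impairs the tail's phosphorylation, exaggerating the apparent affinity loss.

Your cassette sits between the tat/rev coding exons. In HIV-1, that arrangement can deplete Tat and Rev and produce false latency. Your silent fraction may thus be inflated, though HIV-1 findings are inconsistent and for SIV this is only a suspicion.

To check, transfect reporter and parent side by side and compare spliced tat/rev RNA, normalised to gag. Seek a version with the cassette beyond the second exons, even if it lacks Nef. If placement matters, it should give more tat/rev RNA and fewer silent cells. Compare at matched blue percentages across several doses, since HIV-1 latency falls as inoculum climbs.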